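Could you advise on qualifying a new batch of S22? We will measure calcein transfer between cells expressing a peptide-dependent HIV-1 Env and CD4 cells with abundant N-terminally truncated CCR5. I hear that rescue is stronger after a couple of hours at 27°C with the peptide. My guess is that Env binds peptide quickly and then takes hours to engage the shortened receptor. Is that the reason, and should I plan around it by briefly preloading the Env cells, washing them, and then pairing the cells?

Your explanation is possible, but it has not been demonstrated. Loading peptide onto Env could itself be the slow step, so do not build the test around a brief preload and wash.

What is known, for one Env at any rate, is that time with peptide during the hold matters. Continuous exposure gives severalfold more fusion than going straight to 37°C. Adding it for only the closing half hour gives roughly the no-hold result. A poor schedule could thus make a good batch look weak.

Set up the new batch, a trusted batch and no-peptide wells side by side. Add S22 to 200 μM as you combine the cells, leave it in for 2 h at 27°C, and then incubate for 2 h at 37°C. Score dye transfer above the no-peptide level.

Because your Env and readout may respond differently, also run the trusted batch at the same dose directly at 37°C, with its own no-peptide wells, and retain the hold if it clearly helps. Drop the wash, and accept the new batch if it matches the old under the schedule you retain.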